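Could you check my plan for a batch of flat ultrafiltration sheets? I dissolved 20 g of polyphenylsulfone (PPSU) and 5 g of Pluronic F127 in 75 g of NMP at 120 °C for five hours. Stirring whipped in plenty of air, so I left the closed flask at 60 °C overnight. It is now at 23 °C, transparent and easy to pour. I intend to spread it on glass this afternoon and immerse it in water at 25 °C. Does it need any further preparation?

No, you can cast it as planned.

The thing to check with these ingredients is the additive level. They separate on heating, and the temperature at which this starts drops as the F127 content rises. With 20 wt.% PPSU and 10–15 wt.% F127, even room temperature lies in the two-phase region. Such a batch stays cloudy through any warm hold and needs chilling to about −16 °C, followed by an unheated return to room temperature.

Your weights give 5 wt.% F127, about half the miscibility limit at 25 °C. The solution is therefore single-phase on the bench, which agrees with its appearance. Cooling would gain you nothing and would gel it near 5 °C.

1. Look through the flask for remaining bubbles or undissolved particles.
2. Pour gently onto clean, dry glass at room temperature and draw the film at your usual gap.
3. Immerse it in the 25 °C bath and wash out the solvent as usual.

Hold the bath temperature steady between sheets, since warmer water tends to lower flux at this loading.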